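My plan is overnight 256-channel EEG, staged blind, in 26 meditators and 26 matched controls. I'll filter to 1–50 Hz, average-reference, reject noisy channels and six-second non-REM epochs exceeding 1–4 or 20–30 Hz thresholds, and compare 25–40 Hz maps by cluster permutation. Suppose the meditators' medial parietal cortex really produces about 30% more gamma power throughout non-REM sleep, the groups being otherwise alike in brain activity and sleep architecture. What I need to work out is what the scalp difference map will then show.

The 25–40 Hz band overlaps muscle activity and saccadic spikes, so could those shape the map? They would need to differ systematically between groups and survive cleaning. In non-REM sleep, muscle tone is low and saccades are largely absent, and the 20–30 Hz threshold removes muscle bursts in both groups. What remains falls mainly on neck, temporal and periocular channels, far from the medial parietal scalp. With matched groups sleeping alike, there is no reason to expect it to create or hide a patch there. A steady 30% rise is also far too small to trip thresholds set for artifact bursts.

The difference map should therefore show higher gamma in meditators over a broad midline parietal and centroparietal patch, fading outwards. Volume conduction will make it wider than the source, and average referencing may add faint differences elsewhere. The scalp increase will probably be below 30%, because each electrode also collects unchanged activity and noise. Whether it reaches significance with 26 per group depends on between-person variability, but that patch is where I expect the cluster.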